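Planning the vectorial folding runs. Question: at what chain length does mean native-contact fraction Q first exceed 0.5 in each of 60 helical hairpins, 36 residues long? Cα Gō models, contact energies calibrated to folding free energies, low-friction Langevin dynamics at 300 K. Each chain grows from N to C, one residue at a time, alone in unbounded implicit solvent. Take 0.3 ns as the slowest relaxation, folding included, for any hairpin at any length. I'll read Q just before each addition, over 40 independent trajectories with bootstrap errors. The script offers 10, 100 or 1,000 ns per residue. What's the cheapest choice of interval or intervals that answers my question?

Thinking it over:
The comparison that matters is between the wait at each length and the time the chain takes to forget its last addition. At 10 ns per residue I have about 33 of my slowest relaxation times before reading Q, so any memory of the starting conformation has decayed to nothing measurable. Waiting 100 or 1,000 ns should sample the same distribution.

Could a low Q still mean that a chain hasn't had time to fold, when I would read it as too short to be stable? That would require a slow barrier crossing or a lingering trap, but my 0.3 ns bound includes folding and covers every hairpin at every length. It also covers shedding the energy introduced by a new residue, which might otherwise worry me at low friction. There is no tunnel, surface or neighbouring chain to introduce another clock. Real translation is far slower, but once each length equilibrates, moving closer to its pace changes nothing.

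I could also get a misleading crossing from the way contacts are counted, since a short fragment can satisfy most of its available contacts with one helical turn. Measuring Q against the complete hairpin's contact list, the usual meaning, avoids that. In any case, the definition affects all three intervals identically and gives me no reason to buy a longer one.

Sampling noise is the remaining candidate. With 40 independent values bounded by zero and one, the standard error of the mean is at most about 0.08, so a shallow curve might leave the crossing uncertain among neighbouring lengths. My bootstrap will show that. Because I take one reading per trajectory at each length, a longer interval still gives me 40 readings with the same scatter, at ten or a hundred times the cost.

I'll run 10 ns per residue alone for all 60 hairpins, about 0.86 milliseconds in total. Given the stated relaxation bound, I am very sure slower growth would return the same lengths within error.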